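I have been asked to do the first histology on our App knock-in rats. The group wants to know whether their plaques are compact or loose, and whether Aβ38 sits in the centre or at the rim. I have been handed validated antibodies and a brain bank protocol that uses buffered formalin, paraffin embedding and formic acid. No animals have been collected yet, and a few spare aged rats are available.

A plaque image records whatever Aβ survives fixation and retrieval, in the place where it ends up. In knock-in mice, paraformaldehyde (PFA) followed by formic acid can give diffuse plaques with smeared or missing Aβ38, although human plaques cope. Perhaps quickly formed deposits are too weakly fixed, but that is unproven. Buffered formalin probably behaves similarly, so the brain bank protocol could manufacture the very looseness I am meant to assess.

Bouin's fluid gives solid plaques in mice. I cannot assume the same for rats, and even the mouse evidence is qualitative, so my main job is a paired pilot.

I will mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1, never letting the picric acid dry, since it then becomes explosive. After saline perfusion of the spare rats, one hemisphere will go straight into Bouin's and the other into 4% PFA. I will start with one day in twenty volumes at room temperature, slicing both into matching slabs because rat brains are thicker. Anything needed for RNA must be set aside before it meets acid.

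Next come 70%, 80% and 90% ethanol, three absolute ethanols and three xylenes, at an hour apiece. I will embed, cut at about 6 µm, dewax and apply 98% formic acid for four minutes. Citrate autoclaving is no escape, because in NL-G-F mice it reveals little Aβ42 and leaves the haze.

I need an N-terminal Aβ stain and an Aβ38/Aβ42 double label, as Aβ42 alone could falsely reassure me. Adjacent sections will get thioflavin S without formic acid to check for dense cores.

Finally, I will compare edges and Aβ38 at identical microscope settings. If the Bouin's side is more solid, I will use Bouin's for the project. I will not describe any feature that changes between halves as a trait of these rats.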